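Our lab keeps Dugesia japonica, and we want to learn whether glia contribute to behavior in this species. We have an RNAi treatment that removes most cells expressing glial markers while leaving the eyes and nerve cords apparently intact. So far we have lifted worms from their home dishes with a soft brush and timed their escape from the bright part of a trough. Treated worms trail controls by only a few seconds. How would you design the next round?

I would measure how well they escape after prolonged stimulation. Glia may matter mainly once neurons have been active for some time, so gentle handling can leave a substantial defect unseen. Support for this is thin, and you must establish settings for your species.

Begin with spare controls in planarian water, shaken at 50 to 100 rpm for 20 minutes under an LED lamp 25 to 30 centimeters away. Make sure the water stays at its starting temperature, and ease the challenge if they stop avoiding light normally.

Then give both groups a five-minute run from the trough's midpoint, the challenge in matching dishes, and a second run straight away. Allow no settling period. Include unshaken worms tested twice.

Record position each minute on a scale that rises toward darkness, and retain animals that never escape. Subtract the controls' after-minus-before change from that of the treated worms, allowing for repeated measures and batches. A result below zero points to a weakness under load. Confirm depletion afterward, since remaining glia may shrink the effect.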